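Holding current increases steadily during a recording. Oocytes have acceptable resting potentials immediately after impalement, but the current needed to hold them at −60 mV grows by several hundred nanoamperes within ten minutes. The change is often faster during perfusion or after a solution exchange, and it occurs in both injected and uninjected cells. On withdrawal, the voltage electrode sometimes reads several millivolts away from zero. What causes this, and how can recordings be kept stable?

The most likely cause is a drifting reference potential, usually from a poorly chlorided bath wire or one exposed to changing solution levels or chloride concentrations. The clamp treats this drift as a real voltage change and passes current to correct it. The offset on withdrawal supports this, and its occurrence in uninjected cells argues against the expressed protein. However, 5 mV across a healthy 1 MΩ oocyte produces only 5 nA, so several hundred nanoamperes also requires a substantial leak, probably from the electrodes moving in the membrane during flow.

To separate the two, run the perfusion and solution changes for ten minutes with both electrodes in the bath and no oocyte. The reading should stay within 1 to 2 mV. Then record from a cell with flow off and on, applying a 10 mV step periodically. A growing step current indicates leak, whereas a shifting baseline with an unchanged step indicates drift.

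For leak, seat the oocyte on mesh or in a small well, secure the holders and tubing, and perfuse at a steady 1 to 2 mL/min, directed away from the cell. Avoid bubbles and pulsing suction. Use electrodes of about 0.5 to 2 MΩ, insert them shallowly, and allow a few minutes for sealing before clamping. Replace broken tips, which let KCl into the cell.

For drift, rechloride the wires or fit Ag/AgCl pellets, and connect the bath electrodes through 3 M KCl agar bridges placed downstream. Keep the bath level constant, clean salt from the holders, and zero just before impalement.

If the leak grows even without flow, suspect the oocytes. Try another batch with gentler collagenase treatment, stored at 16 to 18 °C, and keep calcium or magnesium in the bath, since divalent-free solutions open endogenous conductances. Discard recordings with steadily growing leak or a final offset above about 5 mV, because leak subtraction will not reliably rescue them.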